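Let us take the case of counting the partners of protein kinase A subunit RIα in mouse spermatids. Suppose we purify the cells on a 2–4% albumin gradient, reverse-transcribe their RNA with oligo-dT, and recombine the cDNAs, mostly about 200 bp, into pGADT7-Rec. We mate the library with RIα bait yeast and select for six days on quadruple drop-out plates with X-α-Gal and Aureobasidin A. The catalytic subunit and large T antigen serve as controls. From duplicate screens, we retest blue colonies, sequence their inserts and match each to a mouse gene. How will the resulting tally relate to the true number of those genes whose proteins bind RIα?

The tally depends on whether each insert encodes part of the protein whose gene it matches. Oligo-dT priming anchors cDNAs at the poly(A) tail, so a 200 bp insert generally represents the last 200 bases of a transcript. Mouse 3′ untranslated regions commonly run from several hundred bases to over a kilobase. They tend to be shorter in spermatids, but many inserts, probably most, will still contain little or no coding sequence. Of those reaching coding sequence, only about a third will be in frame.

Yeast nevertheless translates these inserts as extensions of the Gal4 activation domain, producing short peptides that the mouse never makes. This matters particularly for RIα, whose docking domain binds short amphipathic helices, a pattern that arbitrary sequence can mimic. Even rare mimics can rival authentic hits when most of the library encodes unnatural peptides. Their binding is real, so they survive stringent selection, retesting and duplicate screens, while the catalytic subunit and T antigen controls behave normally.

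The same library also misses real partners, because inserts encoding at most about 65 residues from transcript ends omit internal and N-terminal binding sites. These omissions do nothing to validate the genes that were recovered.

The tally will therefore probably overstate, perhaps greatly, how many of the listed genes encode RIα-binding proteins, while remaining an incomplete inventory of spermatid partners. Each insert should be translated from the vector junction and counted only if it matches annotated coding sequence in the native frame. Survivors need confirmation with full-length protein, and a longer, random-primed library would improve coverage.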